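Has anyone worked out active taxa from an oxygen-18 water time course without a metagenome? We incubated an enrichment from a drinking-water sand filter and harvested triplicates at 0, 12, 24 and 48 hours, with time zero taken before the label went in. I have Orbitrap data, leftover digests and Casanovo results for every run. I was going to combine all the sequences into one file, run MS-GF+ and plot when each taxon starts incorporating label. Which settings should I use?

A plot made that way could show active taxa as late or silent, while the reported error rate looks fine. Your combined file will hold real peptides alongside slightly wrong versions of equal mass. Those versions were inferred from the very spectra you are searching, so they sometimes take first place, and decoys do not expose them. Their label ends up unassigned or under another taxon. You cannot repair this by pruning the results, because the right peptide has already lost.

Here is what I would do instead.

1. Use the time-zero predictions, since heavy labeling spoils de novo sequencing. Rerun strongly labeled samples with an equal amount of time-zero digest added as a reference.
2. Merge the predictions and **discard everything scoring 0.99 or less before searching**. You lose some real peptides, but you can free even more from their rivals.
3. Set MS-GF+ to no cleavage, accept matches at a 1% false discovery rate, and pass them to MetaProSIP.
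4. Repeat from the database onward with looser and tighter cutoffs, checking which spectra get new sequences. Pick the cutoff with the most labeled peptides that are present in at least two samples and match proteins from likely filter organisms. The competition has been traced in very little data, so this also checks whether it affects yours.
5. Include tryptic peptides from an absent species and calculate E(1 + 1/r)/(T + E), where E is foreign peptides identified, T is target peptides identified, and r is foreign entries divided by target entries. Around 1% is attainable. Also record how many hits match no reference, as the formula is blind to near misses.
6. Map peptides to their lowest common ancestor, counting leucine and isoleucine as one residue. Plot only taxa with three replicated peptides, and run similarity searches on labeled peptides that map nowhere or somewhere unlikely.

Scarce organisms may still go unseen.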